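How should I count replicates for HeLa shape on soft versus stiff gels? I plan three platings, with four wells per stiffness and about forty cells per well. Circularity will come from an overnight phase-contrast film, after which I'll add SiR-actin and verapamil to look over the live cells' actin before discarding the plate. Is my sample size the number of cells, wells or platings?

A live actin stain in a shape experiment makes me pause, because a label that binds working machinery can alter it in every group. In HeLa, your mixture can raise blebs within an hour, probably by stabilising filaments. That is why people who trace stained cells should use the weaker-binding SiR-XActin without verapamil.

But the probe has to be present before or during the measurement to bias it. Yours goes in after the last frame, so all your circularity values come from cells that have never met it.

Go ahead with SiR-actin as planned. Your sample size is three platings. Average the cells within each well, then the wells for each stiffness, and compare soft with stiff as pairs within each plating.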